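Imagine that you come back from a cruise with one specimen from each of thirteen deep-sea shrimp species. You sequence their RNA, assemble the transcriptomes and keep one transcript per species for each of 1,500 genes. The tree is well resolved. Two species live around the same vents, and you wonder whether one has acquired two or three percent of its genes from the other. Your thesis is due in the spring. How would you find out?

The hasty answer would mistake a verdict about three species for a fact about shrimp. With one sequence per species, decisive bpp support for weak introgression can appear or disappear depending on who is included and what other gene flow is modelled. Agreeing triplets and summary tests won't protect you, and simulating under your reduced model cannot reveal what it omits.

So first, launch all thirteen species on a fixed tree. Split the loci into random halves for speed and replication. Expect days per run, and time a pilot.

Second, find the major gene flow elsewhere, including between ancestors and between sisters. Triplet summary tests cannot see sister exchange. Fit candidates in both directions with `thetamodel = linked-msci`, which holds population size constant across each event. If an event's time sticks at a divergence, try the adjoining branch, then both placements together.

Third, while you wait, test your event in triplets with different third species, and in sets of about five containing lineages involved in those major events.

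Fourth, fit the intermediate and full sets with and without those events. Varying both the species and the events is the heart of this.

Fifth, give the introgression probability φ a uniform prior. For each direction, calculate B ≈ Prior(φ<ε)/Posterior(φ<ε), with ε at 0.01 and then 0.001. Above 100 supports the event, while 0.01 or less rejects it.

Finally, tabulate φ, its interval and B for every set, model and half. Claim introgression only if support persists, including with all thirteen. If verdicts conflict, say "unresolved". Neither the big run nor the small ones are proven right.

The evidence for this sensitivity is narrow, so your table is the check. Chimeric consensus sequences and poorly estimated population sizes are suspected causes, so inspect the donor's and recipient's θ intervals. Phased sequences and more individuals, especially of the recipient, might help, but that remedy is untested.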